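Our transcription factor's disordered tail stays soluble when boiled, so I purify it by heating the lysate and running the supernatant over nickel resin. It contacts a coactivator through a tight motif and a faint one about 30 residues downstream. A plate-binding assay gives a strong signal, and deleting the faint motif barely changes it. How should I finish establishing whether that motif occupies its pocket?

Remake both constructs cold, without heat, urea or guanidine. Staying soluble does not show that any structure aligning the motifs survived boiling, and the tight motif alone could explain your signal.

Measure their overall dissociation constants in solution, without washes. Then titrate each against coactivator carrying a fluorescent probe specific to the faint motif's pocket. For the intact tail, a competition constant near its overall constant supports joint binding, provided the deletion binds more weakly. Such lasting damage is sparsely documented, so run your boiled stock alongside to see whether it competes worse.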